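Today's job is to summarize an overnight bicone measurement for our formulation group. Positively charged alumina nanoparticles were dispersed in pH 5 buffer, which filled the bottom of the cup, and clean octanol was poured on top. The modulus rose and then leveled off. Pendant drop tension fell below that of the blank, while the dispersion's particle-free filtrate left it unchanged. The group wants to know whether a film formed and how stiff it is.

Could anything be resting on this interface without adsorbing? That happens when dense particles start in the upper octanol, clump as it absorbs water, and fall onto the boundary, inflating the modulus. My alumina is in the lower phase, so any clumps sink toward the cup floor, away from the bicone's edge. A settling series in wet oil would answer nothing here.

I'll read the curve normally. After checking that the strain was in the linear range and correcting for bulk drag, I'll report the plateau as the film's modulus, citing the tension decrease as support for adsorption.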